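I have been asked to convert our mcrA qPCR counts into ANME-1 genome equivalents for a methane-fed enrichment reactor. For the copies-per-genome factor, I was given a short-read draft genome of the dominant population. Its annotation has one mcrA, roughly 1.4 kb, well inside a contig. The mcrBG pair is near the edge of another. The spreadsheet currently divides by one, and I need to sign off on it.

A 1.4 kb mcrA away from mcrBG catches my eye, because the ANME-1 operon copy is nearer 1.7 kb. I may be looking at a truncated duplicate while the full gene was lost at an assembly break. If our primers amplify both, dividing by one would roughly double the estimate.

So I need the bases from mcrG to the contig edge, translated in six frames and compared with complete ANME-1 McrA. Predicted proteins would omit an uncalled stub, and a very small stub needs nucleotide alignment. I also need to see whether XerC/XerD-type integrases bracket the short gene.

If both signs are there, I will align stub and short gene to a complete reference. The same region in different surroundings points to two loci, provided junction reads, graph, depth and taxonomy agree. Then I can check primer sites, although the stub may not include them.

This pattern rests on a few metagenomic genomes, so I cannot simply assume two. Without enough sequence after mcrG, I will mark the divisor unresolved until we have long reads or junction PCR.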